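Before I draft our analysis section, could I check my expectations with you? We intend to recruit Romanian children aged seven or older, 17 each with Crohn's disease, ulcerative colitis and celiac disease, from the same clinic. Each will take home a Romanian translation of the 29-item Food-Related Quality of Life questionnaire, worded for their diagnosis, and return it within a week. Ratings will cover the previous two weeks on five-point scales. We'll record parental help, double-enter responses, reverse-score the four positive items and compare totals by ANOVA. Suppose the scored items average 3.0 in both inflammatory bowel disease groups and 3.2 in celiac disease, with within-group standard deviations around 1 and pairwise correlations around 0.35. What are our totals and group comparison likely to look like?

Let's put the totals on the board first. With 29 items scored from 1 to 5, we get means of 87 in both inflammatory bowel disease groups and 92.8 in celiac disease. Taking the standard deviation of 1 as per item, the total's variance is 29 + (29 × 28 × 0.35), or about 313, giving a standard deviation of 17.7.

Now, whom was this questionnaire built for? It was developed in English-speaking adults with inflammatory bowel disease, and summing it relies on respondents understanding the items and answering them along a shared dimension. Could translation and young readers break that? Our correlations of 0.35 imply a Cronbach's alpha of about 0.94. They would have to fall to about 0.07 to bring alpha below 0.70, so on our assumptions the total is comfortably consistent.

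The original also assumes people speak for themselves about food they choose. Our youngest children will get help, and avoiding gluten differs from managing unpredictable flares. Either could shift a group's mean, and alpha wouldn't reveal it. But we'd need roughly another 0.2 points per item just to make significance an even bet. Diagnosis-specific wording and recording parental help address this in part, and nothing given suggests a shift that large.

So we should expect totals near 87, 87 and 93, with standard deviations around 18, high internal consistency and heavily overlapping groups. The 5.8-point celiac advantage is about a third of a standard deviation, and the standard error of a pairwise difference is about 6.1. Our ANOVA, on 2 and 48 degrees of freedom, will most likely be nonsignificant, with power of roughly 15%. We can draft the analysis as planned, reporting differences with confidence intervals of roughly ±12 points and noting that nonsignificance won't establish equivalence.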